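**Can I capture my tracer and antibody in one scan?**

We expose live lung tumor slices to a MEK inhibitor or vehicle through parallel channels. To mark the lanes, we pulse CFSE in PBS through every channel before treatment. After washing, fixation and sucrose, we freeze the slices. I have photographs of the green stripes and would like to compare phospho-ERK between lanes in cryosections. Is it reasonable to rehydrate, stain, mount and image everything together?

Yes, stain and mount normally, then capture everything in one scan.

The case that needs extra care is a lane map made with Hoechst or SYTOX Green. Those dyes bind DNA noncovalently and can spread to all nuclei when sections are wetted, even after fixation. With them, you photograph the dry section first and align the staining to it. Your tracer is CFSE, which bonds covalently to cellular proteins that fixation then holds in place. A separate dry image should be unnecessary.

Here is the workflow.

1. Section at right angles to the stripes, so that each section includes inhibitor and vehicle lanes. Keep track of orientation so you know which is which.
2. Bring the slides to room temperature, rehydrate in buffer, permeabilize and block.
3. Apply the phospho-ERK antibody, wash, and add a far-red secondary to keep its signal well separated from CFSE. Include a section without primary antibody to assess background and bleed-through.
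4. Wash again, add DAPI if you want it, and mount.
5. Scan whole sections in all channels, using the same unsaturated settings throughout.
6. Check that the green bands agree with the channel spacing and your photographs. Mark their centers with the phospho-ERK channel switched off, so that the response cannot influence placement.
7. Draw a strip at each center, keeping width and depth from the delivery surface constant. Apply one threshold and divide phospho-ERK-positive area by tissue area.
8. Compare inhibitor and vehicle lanes within each slice, then summarize across independent tumors.

Use the vehicle lanes as your reference, because the inhibitor may diffuse beyond the green bands into the gaps. If you haven't yet validated the spacing, deliver your top dose through a single isolated channel and measure how far phospho-ERK suppression reaches. Neighboring lanes should lie beyond that distance.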